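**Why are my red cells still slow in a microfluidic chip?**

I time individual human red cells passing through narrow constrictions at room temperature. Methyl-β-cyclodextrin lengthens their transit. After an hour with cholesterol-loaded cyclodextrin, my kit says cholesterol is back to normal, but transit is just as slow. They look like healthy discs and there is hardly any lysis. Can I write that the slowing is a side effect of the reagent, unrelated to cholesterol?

**Best answer**

Not yet, because your kit cannot tell where the cholesterol went. Red cells have small cholesterol-rich domains around the curved edge, plus central ones that also contain abundant sphingomyelin. Reloading can refill the membrane and rebuild the central ones while leaving the edge empty. The cells look like nice discs either way, and this gap in your control is the same whether you use a chip or a filter.

Split a fresh draw into untreated, depleted and reloaded portions. Skip anything stored in the fridge, as it will have lost domains. Repeat your assay on washed-cell extracts and make sure you haven't overloaded.

For imaging, get mCherry-D4, which binds cholesterol without lysing cells (filipin would distort them). Put it in medium with 1 mg/mL albumin and spin out clumps at 20,000 g for 10 minutes. Stain live, suspended cells at 0.55 µM for 25 minutes at 20 °C. After a gentle wash, settle them on poly-L-lysine for four minutes, swap the medium, wait four minutes for spreading, and image by confocal immediately. Keep those conditions identical throughout. On another attached aliquot, use 0.75 µM BODIPY-sphingomyelin for 15 minutes to pick out the central population.

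Now comes the part that answers your question: **count spots per visible face, keeping edge and centre apart.** Don't just measure intensity, because cells without domains can still bind probe. Verify the locations on unspread cells in an uncoated chamber.

You have full repletion only if content, counts and edge spots divided by all spots return to untreated values. Nobody has validated a threshold, so choose yours beforehand from the scatter of untreated replicates. If edge spots are missing, report partial recovery and drop the side-effect claim.

Don't claim that their loss causes the slowing, either. The evidence is thin and comes from filters, and the probe might affect position. You could try other reloading conditions and see whether edge domains and transit recover together.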